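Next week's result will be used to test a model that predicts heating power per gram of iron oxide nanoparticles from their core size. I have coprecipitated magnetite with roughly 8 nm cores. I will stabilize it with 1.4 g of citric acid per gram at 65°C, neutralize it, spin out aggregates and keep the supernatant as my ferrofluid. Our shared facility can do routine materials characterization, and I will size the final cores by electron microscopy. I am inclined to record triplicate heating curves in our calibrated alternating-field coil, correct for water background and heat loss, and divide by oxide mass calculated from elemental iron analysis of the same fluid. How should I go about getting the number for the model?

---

The number is a ratio of heat to oxide mass, and the heat side looks sound. A calibrated coil, water background and loss correction should leave modest errors, provided the model is evaluated at the same field and frequency. Centrifugation will shift the size distribution, but sizing the final cores accounts for that.

The mass calculation assumes that all iron in the fluid belongs to particles. Partial oxidation to maghemite changes the iron fraction from about 72% to 70%, too little to upset the conversion. Dissolved iron could matter much more, because warm citric acid attacks iron oxides and chelates the released metal.

Is there enough acid to do damage? The 1.4 g is 7.3 mmol, while a gram of magnetite contains 13 mmol of iron. Cores of 8 nm offer about 145 square metres per gram, which at two molecules per square nanometre binds only about 0.5 mmol. Most of the acid is therefore free, with capacity to complex roughly half the iron at one to one. How far dissolution actually goes depends on time, but the heat and large surface both favour it.

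Neutralizing will not reliably remove that iron, since citrate keeps it soluble. The spin then discards particles while retaining the dissolved complexes, enlarging their share. If a tenth of the iron dissolves and only a fifth of the remaining particles stay suspended, dissolved iron makes up 10 parts in 28. It produces essentially no heat, so heating per gram would read 36% low in all three replicates, while the micrographs would look normal.

I think this underestimate is a substantial risk, though I cannot predict its size. Keep the heating protocol, but pass an aliquot of the same fluid through a 10 kDa centrifugal filter and measure iron in both the whole fluid and the particle-free filtrate. Calculate oxide mass from the difference, and give the model the heating power divided by that mass.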